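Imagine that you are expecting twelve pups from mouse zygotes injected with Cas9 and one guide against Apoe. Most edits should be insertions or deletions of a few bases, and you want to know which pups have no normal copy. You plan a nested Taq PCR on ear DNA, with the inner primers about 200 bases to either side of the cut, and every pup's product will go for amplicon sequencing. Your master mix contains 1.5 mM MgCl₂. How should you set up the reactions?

You should set them up in the ordinary way. To see why, ask which part of the experiment tells the alleles apart.

In some screens, a primer does that job. It sits across the cut, matches wild type, and a band is taken to mean that a normal copy survives. At 1.5 mM magnesium, small indels can amplify with such a primer, and real biallelic mutants get thrown out. There you would test both lower magnesium and hotter annealing on known controls, since outcomes differ from lab to lab.

Now look at where our primers sit. They are 200 bases from the cut, so a small indel leaves both binding sites untouched. We want every allele copied, because the sequence reads will distinguish them. Starving this reaction of magnesium would gain us no information and might cost us product.

So, first, extract DNA from each ear sample, and include a wild-type mouse and a water control. The mouse gives you a reference, and the water reveals carryover, which matters in any nested reaction.

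Second, run the outer PCR in your usual mix, at the annealing temperature that suits the primers.

Third, dilute that product and run the inner PCR, again at standard magnesium, with just enough cycles for a clear band.

Fourth, put a little on a gel. You are looking for a product of roughly 400 to 450 base pairs and an empty water lane.

Fifth, clean up all the products and submit them for sequencing.

Sixth, align the reads to the reference and list each pup's alleles. Founders can be mosaic, so there may be more than two. Note whether each indel shifts the reading frame, because an in-frame change may leave a working protein.

Finally, choose as your knockout candidates the pups whose reads show frameshift alleles and no wild type.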